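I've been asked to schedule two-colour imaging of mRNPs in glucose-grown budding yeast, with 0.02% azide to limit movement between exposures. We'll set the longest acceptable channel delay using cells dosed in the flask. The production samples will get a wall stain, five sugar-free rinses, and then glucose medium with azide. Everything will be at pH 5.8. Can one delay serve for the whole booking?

I'd be calibrating on material with one past and applying the number to material with another. Matching the final medium won't necessarily help, because a state set up earlier can outlive its trigger. I remember that cultured rat visceral fat loses a response to angiotensin II if the donor was fasted, probably because a relay protein is depleted, even though the dishes are treated alike.

My equivalent of that fast is the rinsing. I'd have guessed that extra stress would strengthen azide, but in yeast it does the reverse. The production particles would travel farther between exposures than I had allowed, and I could score two labels on one particle as separate objects.

Direct addition leaves roughly 40% of normal mRNP diffusion, while the same dose after washing leaves about 70%. The gap probably reflects different cytosolic acidification. So my delay might need to be nearly halved, though the size could differ for our mRNP. I'll calibrate on cells that have had the stain and all five rinses, 30 minutes after resuspension in 2% glucose with 0.02% azide. Then I'll fix that delivery for every session and book the time accordingly.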